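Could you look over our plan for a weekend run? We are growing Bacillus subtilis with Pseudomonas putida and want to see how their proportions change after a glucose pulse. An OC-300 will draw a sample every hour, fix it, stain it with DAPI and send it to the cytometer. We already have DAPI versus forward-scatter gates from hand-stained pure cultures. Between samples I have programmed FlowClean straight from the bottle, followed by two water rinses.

Every sample is stained in the same chambers, so it meets whatever the previous sample and wash left behind. FlowClean contains protease and detergent, and at full strength or 10% it can distort DAPI fingerprints despite two rinses, probably through lingering droplets. You could mistake that for a glucose response. Neat cleaner also removes cells little better than water.

1. Change the wash to 1% FlowClean: 5 mL plus 495 mL ultrapure water.
2. After each measurement, flush the ports, syringe, chambers and tubing through to the cytometer, then rinse twice with ultrapure water.
3. Before the weekend, alternate each species with water blanks through the full staining program for about ten pairs. Percent carryover is 100 × blank cell concentration / preceding sample cell concentration.
4. Confirm that fingerprints match hand-stained and water-washed controls within replicate variation. The evidence for this dilution covers few species, so check both of yours.

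Expect roughly 1–4% carryover even then. If either population falls to a few percent of its concentration an hour earlier, the remaining events may be leftovers.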